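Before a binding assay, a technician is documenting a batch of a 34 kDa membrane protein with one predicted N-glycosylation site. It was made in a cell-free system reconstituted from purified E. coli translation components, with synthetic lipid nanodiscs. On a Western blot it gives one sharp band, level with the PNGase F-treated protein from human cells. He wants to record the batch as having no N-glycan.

A band's mass is the polypeptide plus whatever sugar was attached and not removed. When a glycan has been trimmed, one GlcNAc may remain. That 0.2 kDa can produce a visible shift, and adjacent Endo H and PNGase F digests test whether a particular gel shows it.

A remnant requires an original glycan, though. Purified E. coli translation components and synthetic nanodiscs contain no glycosylation machinery, so the sugar attached is zero, and the sugar remaining must also be zero. The blot agrees. He can record the batch as unglycosylated and begin the assay.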